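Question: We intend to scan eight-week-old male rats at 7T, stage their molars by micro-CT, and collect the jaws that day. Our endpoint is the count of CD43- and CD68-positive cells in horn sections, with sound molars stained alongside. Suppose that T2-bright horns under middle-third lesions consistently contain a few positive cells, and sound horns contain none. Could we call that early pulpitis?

Best answer: A finding beneath a lesion is easily blamed on the lesion, and the attribution fails if healthy tissue shows the same thing. Horn brightness is such a finding. Nearly every sound young rat molar has it, and moderate caries looks similar, so diagnosing from it would label healthy teeth inflamed.

Your diagnosis, though, rests on stained cells. They are expected to be absent from sound horns, however bright, and your supposed controls agree. Histology is the appropriate method at this stage, and a sparse infiltrate is what moderate caries produces.

So yes, you could report mild, early pulpitis on those counts. Run the staining and comparison as planned.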